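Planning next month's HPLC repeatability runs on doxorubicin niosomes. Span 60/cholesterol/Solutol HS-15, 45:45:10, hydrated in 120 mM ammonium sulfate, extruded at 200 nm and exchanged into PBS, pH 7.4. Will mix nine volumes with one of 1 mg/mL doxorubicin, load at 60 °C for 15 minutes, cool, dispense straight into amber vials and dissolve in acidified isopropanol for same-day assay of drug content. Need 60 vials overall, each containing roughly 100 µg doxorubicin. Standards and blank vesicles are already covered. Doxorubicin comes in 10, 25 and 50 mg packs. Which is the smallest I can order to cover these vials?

One volume of 1 mg/mL stock in ten volumes total gives 100 µg/mL, so each vial takes 1 mL of loaded suspension. Sixty vials need 60 mL, made from 54 mL of niosomes and 6 mL of stock. That is 6 mg on paper, and the question is whether anything between the bottle and the vials could push it past 10 mg.

Encapsulation efficiency is the obvious candidate, since these vesicles may not take up everything in 15 minutes. But I dispense straight after cooling, with no dialysis or column to remove free drug, and the acidified isopropanol releases whatever is inside. Each vial holds the same total whether loading is excellent or poor. Extrusion and buffer exchange do lose material, but both happen before any doxorubicin is added.

The pack will probably be the hydrochloride. Even if I want 100 µg expressed as free base, the ratio of about 580 to 544 only raises the requirement to 6.4 mg. Doxorubicin is also imperfectly stable at pH 7.4 and 60 °C, but the heating is brief, the trapped fraction sits in an acidic interior, and the assay is the same day from amber vials. A loss of a few percent would still leave roughly 100 µg and would not make me add more drug.

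That leaves handling losses across the runs. I can dissolve the pack in its own container, avoiding the waste of weighing out milligram portions. Allowing a generous 20 percent extra for tips, tube walls and leftover suspension brings me to 7.2 mg, or about 7.7 mg on the free-base reckoning. Standards and blanks make no claim on this supply, so more than 2 mg remains even then.

I'm ordering the 10 mg pack, and I have very little doubt that it will cover all sixty vials.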